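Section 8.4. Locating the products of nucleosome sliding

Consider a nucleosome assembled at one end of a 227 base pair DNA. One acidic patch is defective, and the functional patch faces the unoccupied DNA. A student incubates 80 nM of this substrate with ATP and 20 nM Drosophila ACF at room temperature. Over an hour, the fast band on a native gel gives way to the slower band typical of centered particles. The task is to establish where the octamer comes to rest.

Follow the reaction for about 90 hours, and compare it with one containing excess remodeler, here 200 nM. ACF drives the octamer toward its functional patch, so the center lies partway along its route. The fraction of nucleosomes holding an ACF dimer cannot exceed enzyme/(2 × nucleosomes), or one eighth in this example, and sliding should slow as the DNA ahead shortens. These effects probably explain why centering can be quick while departure takes overnight to days.

Suitable times are 0, 1, 4, 16 and 60 minutes, followed by 4, 17, 48 and 90 hours. The concentrated reaction also needs points at 15 and 30 seconds. Include symmetric wild-type particles and an ATP-free incubation of equal length, and quantify each band relative to its lane.

A position is final only when samples several-fold apart in time agree and resemble the concentrated reaction. Continuing change establishes direction alone, and cross-linking is needed to distinguish the two ends. Because the schedule rests on qualitative evidence, a pilot may justify shortening it for warmer reactions or more active preparations.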